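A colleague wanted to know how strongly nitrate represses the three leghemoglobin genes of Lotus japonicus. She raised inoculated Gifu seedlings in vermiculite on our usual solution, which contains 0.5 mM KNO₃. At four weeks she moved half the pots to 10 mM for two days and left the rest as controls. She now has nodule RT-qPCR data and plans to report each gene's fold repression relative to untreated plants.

Her controls have also received nitrate. Although 0.5 mM allows nodulation, two days of it can remove roughly one to two thirds of a leghemoglobin transcript. If the background removes a fraction f, then for the same treated endpoint:

apparent fold repression = true fold repression × (1 − f).

A baseline that is already halved therefore halves her answer.

She should grow a new batch on nitrogen-free Broughton and Dilworth solution from inoculation, letting the nodules supply nitrogen. At four weeks, she should give separate groups 0, 0.5 or 10 mM KNO₃, or 10 mM KCl as a salt control, and harvest them together two days later. Each gene needs its own assay, normalized to two stable reference genes and reported against 0 mM. She can then estimate f as 1 − (expression at 0.5 mM / expression at 0 mM).

Her existing data stand as a comparison between low and high nitrate. The effect of continuous growth on 0.5 mM is uncertain, so she should add that group before attempting to correct them.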